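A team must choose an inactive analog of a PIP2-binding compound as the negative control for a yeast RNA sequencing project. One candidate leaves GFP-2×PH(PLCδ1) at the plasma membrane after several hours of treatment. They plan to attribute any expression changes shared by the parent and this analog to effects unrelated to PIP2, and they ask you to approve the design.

At normal PIP2 levels, this reporter can remain membrane-bound despite an active binder, probably by outcompeting it.

**What could go wrong with the design?** The analog might still sequester PIP2, so real PIP2 responses would be discarded.

**What should precede sequencing?** Lower labeling partway with myristoylated p110α, then test the analog for further loss. Test growth using the milder, soluble p110α. Include kinase-dead controls under identical conditions.

**Which outcome disqualifies the analog?** Reject it if it reduces labeling and growth more with active enzyme. Check both, because only neomycin underpins this approach.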